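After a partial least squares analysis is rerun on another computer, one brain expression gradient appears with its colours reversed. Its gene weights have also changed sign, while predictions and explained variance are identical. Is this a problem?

No, this is the same solution. The sign of a partial least squares component is arbitrary: if its weights, scores and loadings are all multiplied by -1, the signs cancel and the predictions and explained variance stay the same. Different software versions or linear algebra libraries can return either orientation, and fixing the random seed will not necessarily prevent that.

To keep your figures and gene lists consistent, add a short alignment step after fitting:

1. Correlate the new gene weights with the original ones, matched by gene identifier. A pure sign flip gives -1 to within rounding error.
2. Choose a reference orientation. The original run is simplest if you have already made figures. Otherwise, use a biological rule, such as scores increasing from posterior to anterior or correlating positively with your imaging map.
3. Whenever a component opposes the reference, multiply its weights, scores and loadings by -1 on both the expression and response sides, along with any stored rotations. Leave the regression coefficients alone, since they are unaffected. Reversing only the colour bar would leave the figure and gene tables in disagreement.
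4. Save the reference weights with your code and state the convention in your methods.

Do check anything downstream that depends on direction. The positive and negative gene lists swap, as do the signs of enrichment scores and correlations with other maps, although the biology is unchanged. Describing genes as "higher in sensorimotor cortex", for example, is safer than calling them "positively weighted".

The same alignment matters if you bootstrap the gene weights or average them across cross-validation folds. Unaligned flips cancel in the mean and inflate the standard errors, making reliable genes look unstable. Resampled components can also change order, so match each to the reference by absolute correlation before correcting its sign.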